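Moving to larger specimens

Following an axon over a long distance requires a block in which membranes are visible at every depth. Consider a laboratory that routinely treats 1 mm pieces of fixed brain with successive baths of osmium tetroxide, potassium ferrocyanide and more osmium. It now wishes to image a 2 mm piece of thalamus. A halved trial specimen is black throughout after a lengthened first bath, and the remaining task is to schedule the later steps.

The final staining pattern develops as each reagent diffuses inward, acting longest on the outermost tissue. Because ferrocyanide can remove deposited osmium, the periphery may be losing stain before the interior has been treated. Brief baths can thus leave gradients, whereas very prolonged ones at room temperature can destroy the specimen. The square law used for osmium penetration takes no account of this loss.

Nor is there an agreed time limit. Damage is sometimes reported after about 12 hours, but 17–22 hours followed by renewed osmication can stain 2 mm brain blocks evenly. The evidence on when damage begins is sparse.

Use a suitable validated protocol in its entirety, including its later osmium. Where none exists, place fully osmicated specimens in buffered 2.5% ferrocyanide at room temperature for a range of times, such as 1.5, 6, 12, 18 and 24 hours, and finish them alike. Examine periphery and interior by electron microscopy. The correct duration is the briefest that gives distinct interior membranes while leaving the margin intact and well stained.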